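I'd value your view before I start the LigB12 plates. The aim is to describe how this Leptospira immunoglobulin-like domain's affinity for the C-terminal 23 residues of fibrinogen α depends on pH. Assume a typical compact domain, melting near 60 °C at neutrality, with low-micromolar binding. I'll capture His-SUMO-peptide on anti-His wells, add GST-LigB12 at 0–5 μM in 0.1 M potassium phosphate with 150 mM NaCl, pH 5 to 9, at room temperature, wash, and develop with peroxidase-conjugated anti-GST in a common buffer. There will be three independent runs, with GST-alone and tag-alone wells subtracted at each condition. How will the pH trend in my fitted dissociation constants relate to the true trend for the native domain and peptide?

Our colour reports GST retained after washing. Because we develop in a common buffer, the test pH doesn't act on peroxidase, and without peptide binding we would see only the tag-alone background.

Could unfolding mimic weaker binding? We would need a substantial unfolded fraction, since even half unfolded shifts the apparent constant only about twofold. A compact domain melting near 60 °C should remain overwhelmingly folded at room temperature from pH 5 to 9, so that is unlikely.

Could the anti-His antibody release peptide at the extremes? Possibly, but that mainly lowers the plateau, so we fit each plateau separately and can check retention with anti-SUMO. Phosphate also raises total ionic strength from roughly 0.25 to 0.45 M across the range. With charges already well screened, we expect a modest effect, though we should verify pH at 5 and 9, where it buffers poorly.

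We should therefore expect the fitted trend to follow the native trend in direction and broad shape. The constants will be apparent values, given washing and GST dimerisation, and where curves fail to bend by 5 μM we should report only lower limits on the dissociation constant.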